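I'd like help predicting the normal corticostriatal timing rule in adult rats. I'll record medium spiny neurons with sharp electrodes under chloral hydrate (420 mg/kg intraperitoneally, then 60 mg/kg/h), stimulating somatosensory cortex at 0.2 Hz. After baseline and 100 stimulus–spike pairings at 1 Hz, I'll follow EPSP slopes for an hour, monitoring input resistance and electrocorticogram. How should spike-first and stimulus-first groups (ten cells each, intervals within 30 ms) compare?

The natural starting point is the rule in striatal slices with inhibition intact, where spike-first pairing tends to potentiate and stimulus-first pairing tends to depress. That polarity depends on GABAergic signalling, and the potentiation needs NMDA receptors and adequate dopamine, so it matters what your preparation does to each.

Chloral hydrate is the main concern. It is converted to trichloroethanol, which enhances GABA-A currents and inhibits NMDA receptors at around anaesthetic concentrations, and your infusion keeps it present throughout induction. Anaesthesia also imposes cortical slow waves and removes behaviourally timed dopamine signals. Pairings will therefore land in varying up and down states, probably with reduced calcium entry. Because single-spike pairing is a modest stimulus, even a partial reduction could turn potentiation into depression or no change, and shift the effective intervals. A steady electrocorticogram would show that this influence is constant, without showing that it is absent.

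The electrode filling also reaches the cell. Potassium chloride would shift the GABA reversal potential enough to matter, but potassium acetate largely avoids this, and your resistance monitoring should reveal a deteriorating impalement. Test stimulation at 0.2 Hz adds 720 pulses over the hour, but is unlikely to produce much depression if the baseline is flat and unpaired cells hold steady.

My best prediction is that both groups will show mostly modest depression or no change, with occasional potentiation, more likely in spike-first cells. I would not count on a clean reversal of sign between groups of ten, and whatever emerges will be the rule under chloral hydrate. How much the drug contributes needs a direct test. Relate each outcome to anaesthetic depth during pairing, add intervals of 100 ms or more to find the window's edges, and repeat the key groups under a mechanistically different regimen, ideally also in awake, head-fixed animals, before calling the rule normal.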